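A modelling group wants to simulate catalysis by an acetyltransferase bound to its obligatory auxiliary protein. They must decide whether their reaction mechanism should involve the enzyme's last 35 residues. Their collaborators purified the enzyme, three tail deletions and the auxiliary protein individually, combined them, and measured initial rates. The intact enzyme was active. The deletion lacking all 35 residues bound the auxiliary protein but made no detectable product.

The decision depends on what a rate measures. With saturating partner and fixed substrate, write

v/E = f × k,

where v is the initial rate, E is total enzyme, f is the fraction in working complexes, and k is the rate per working complex. The mechanism concerns k, but f depends on the protein's history.

Comparing a deletion with intact enzyme gives

R = [f(deletion)/f(intact)] × [k(deletion)/k(intact)].

Reading R as a catalytic effect assumes that the first ratio is one. Suppose, however, that the partner covers an aggregation-prone patch. Intact enzyme made alone may recover as its tail recruits the partner, while the deletion stays trapped. Then R approaches zero even with k unchanged. The intact control says nothing about f(deletion), and binding does not establish that a complex works.

It follows that each deletion must meet its partner as it is made. Co-express every construct, including intact enzyme, with the partner.

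The other steps secure the remaining terms. To keep f high, capture through an N-terminal enzyme tag and remove aggregates by gel filtration. Separate differing stoichiometries by ion exchange, checking masses by light scattering where possible. To match E, quantify both proteins on a calibrated gel. To ensure saturation, add free partner until v levels off. To exclude contaminating activity, assay partner alone and a co-expressed inactive mutant.

Assay individually purified enzymes in parallel, with and without saturating partner. Calculate R within each route, and obtain substrate kinetics wherever there is activity.

Substantial R by both routes makes the tail dispensable in vitro. Substantial R only after co-expression points to a role in assembly or recovery. Either way, the simulated chemistry should not require the tail, although cells might. Zero by both suggests a true requirement if a soluble, unaggregated complex formed, while failure to co-purify suggests faulty binding or folding.

This explanation is inferred from sparse evidence, and f may recover only partly. To check it, slowly heat enzyme with zero to two equivalents of partner. Scattering should rise later with partner, but not with an unrelated protein.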